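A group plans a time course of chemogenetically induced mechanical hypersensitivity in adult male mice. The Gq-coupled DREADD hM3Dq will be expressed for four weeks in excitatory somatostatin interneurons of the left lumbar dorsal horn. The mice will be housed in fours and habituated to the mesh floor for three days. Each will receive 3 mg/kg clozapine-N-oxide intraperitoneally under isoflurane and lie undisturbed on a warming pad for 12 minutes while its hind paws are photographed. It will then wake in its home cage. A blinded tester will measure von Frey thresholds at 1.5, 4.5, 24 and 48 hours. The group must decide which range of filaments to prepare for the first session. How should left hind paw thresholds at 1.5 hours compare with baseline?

Excitatory somatostatin interneurons help relay mechanical input into dorsal horn pain circuits, so activating them should let weaker filaments evoke withdrawal. The question is whether anything in this procedure would cancel or reverse that effect at 1.5 hours.

Isoflurane suppresses spinal transmission and could blunt sensitization while the drug first takes effect. However, the exposure is brief, the anesthetic clears within minutes, and receptor activation after this dose should last for hours. The neurons will therefore be driven for more than an hour in an awake animal before testing. The warming pad makes lingering hypothermia unlikely, and photography supplies no meaningful stimulus.

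Strong Gq activation could desensitize receptors, cause depolarization block or recruit opposing inhibition. Yet hM3Dq generally produces modest, sustained depolarization, and a single dose in previously untreated mice gives little reason to expect silencing. Recruited inhibition is more likely to limit the hypersensitivity than to reverse it.

Stress or fighting among males could produce analgesia, but these mice are habituated and recover with familiar cage mates. Conversion of clozapine-N-oxide to clozapine could cause some sedation, although at 3 mg/kg this is unlikely to outweigh direct excitation of the withdrawal pathway. Spontaneous licking or guarding might complicate scoring, but would not itself indicate reduced sensitivity.

Left hind paw thresholds at 1.5 hours should therefore be clearly below baseline. Confidence in that direction is high, while the size of the fall depends on expression and is less certain. The group should prepare the usual mouse series with its finest filaments included, from about 0.008 to 2 g, expecting most responses toward the lower end.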